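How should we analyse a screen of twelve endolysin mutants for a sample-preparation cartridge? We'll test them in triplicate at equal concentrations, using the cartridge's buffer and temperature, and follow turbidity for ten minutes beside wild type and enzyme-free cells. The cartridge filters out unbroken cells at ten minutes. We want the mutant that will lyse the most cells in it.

Buffer mismatch would be the usual concern, but you are using the cartridge's own.

A single early cutoff can confuse slowness with inability, much as brain slices from old rats show a deficit in synaptic weakening that fades with more hours of rest. Likewise, an impaired endolysin may lag for over an hour and still kill well. This misleads when the question concerns eventual capacity.

Some of your mutants may well lag, but cells that would burst later are already on the filter, so your choice cannot change. Keep the ten-minute run. Rank the mutants by their control-corrected fall in turbidity at that time, give the spread across replicates, and label the result as lysis within ten minutes.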